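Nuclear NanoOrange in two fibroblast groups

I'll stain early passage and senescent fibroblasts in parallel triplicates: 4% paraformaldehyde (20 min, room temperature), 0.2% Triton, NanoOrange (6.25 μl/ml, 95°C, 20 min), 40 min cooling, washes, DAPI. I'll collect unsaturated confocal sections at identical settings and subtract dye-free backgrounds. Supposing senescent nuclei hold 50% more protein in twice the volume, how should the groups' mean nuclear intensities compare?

Your confocal section samples a roughly fixed optical volume, so mean intensity follows local protein concentration. With 1.5 times the protein in twice the volume, that concentration is 0.75 times the early passage value.

Fixation could alter dye binding, and Triton and heating could extract some protein. However, both groups receive identical treatment, so shared proportional effects cancel. To erase the difference, senescent nuclei would need to give a third more signal per unit of original protein, and nothing here suggests such a selective effect.

Senescent nuclei are also often flatter, which would lower their signal if they became thinner than the optical section. With a high numerical aperture objective and a pinhole near one Airy unit, a section roughly a micrometre thick should fit inside nuclei a few micrometres deep.

Expect senescent nuclei to have about 75% of the early passage mean intensity, or to be about 25% dimmer, after background subtraction. Use central sections and treat nucleoli consistently within your DAPI masks. The 50% greater protein content would appear if you integrated the signal over the whole nuclear volume.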